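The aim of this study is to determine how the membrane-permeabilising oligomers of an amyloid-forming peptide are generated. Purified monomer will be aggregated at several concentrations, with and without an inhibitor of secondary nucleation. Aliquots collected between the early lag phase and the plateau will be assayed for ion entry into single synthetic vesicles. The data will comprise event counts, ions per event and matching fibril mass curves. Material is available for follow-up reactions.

Inhibitor sensitivity alone will not determine origin, because an inhibitor may neutralise a primary product completely while only partly reducing a secondary one. Suppression beyond the kinetic prediction will be flagged as possible neutralisation.

We will first resolve populations by fitting influx histograms as weighted sums of reference shapes, checking residuals and stability on dilution. Reactions will be compared at their own half-times.

Three criteria will then decide each assignment. For timing, a substantial rise ahead of fibril mass will count as primary, and a rise accompanying it as secondary. For seeding, we will confirm that about 2% fibrils largely remove the lag, and count depletion as primary and dominance as secondary. For a chemically unrelated secondary-nucleation inhibitor, persistence will count as primary and selective reduction as secondary.

We will also expose preformed aggregates to the original inhibitor and quantify each population. Any loss will be described as an effect after formation, without claiming binding or disassembly.

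A main pathway will be reported only where the criteria agree. Otherwise, origin will be recorded as unresolved. Inactive oligomers and minor routes cannot be excluded.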